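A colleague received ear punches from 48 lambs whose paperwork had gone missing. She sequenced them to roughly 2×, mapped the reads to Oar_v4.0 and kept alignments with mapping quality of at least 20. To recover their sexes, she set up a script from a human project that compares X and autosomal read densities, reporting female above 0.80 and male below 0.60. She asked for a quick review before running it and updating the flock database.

Shotgun reads accumulate on a chromosome according to its length, its copy number and how much of it can be mapped confidently. Copy number alone would give an X-to-autosome ratio of 1.0 in ewes and 0.5 in rams. With this reference and filter, both sexes run low, at around 0.74 and 0.42. Incomplete assembly is the suspected reason, although that remains untested.

Her script would therefore recognize the ram lambs while leaving typical ewe lambs undetermined. More sequencing would not help, because the shift is systematic. The essential change is to take the cutoffs from the lambs' own distribution.

1. For every lamb, divide each chromosome's mapped read count by its length.
2. Divide the X value by each of the 26 autosomal values. Average these ratios to obtain Rx, and divide their standard deviation by √26 to obtain SE.
3. Plot Rx for all identically processed lambs and look for two separate modes. If only one appears, add controls of known sex, since clustering will split even a single-sex batch.
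4. Run k-means with k = 2. Treat the upper cluster as XX even if it sits far below 1.0, and check that its mean is roughly twice the lower one.
5. Put two cutoffs in the gap, with an unassigned zone between them. Begin with XX when Rx − 1.96 × SE > 0.65 and XY when Rx + 1.96 × SE < 0.50, leaving everything else undetermined.
6. Compare the calls with any lambs that can still be inspected.

A narrow interval around 0.74 is ordinary for a ewe here. She should investigate mixtures or chromosomal abnormalities when a lamb lies outside both clusters.

The suggested cutoffs have no reported validation against recorded sex, which makes the last step worthwhile. She will need to recalibrate if she changes the assembly, filter or species, or moves to ancient DNA.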